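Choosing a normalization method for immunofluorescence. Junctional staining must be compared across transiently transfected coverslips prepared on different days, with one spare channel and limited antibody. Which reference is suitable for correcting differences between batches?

Use a reporter-only coverslip, transfected, stained and imaged with each batch, as the reference. Untransfected cells on the test coverslip cost no extra antibody, but they share junctions and medium with expressing cells, and some constructs may alter their staining too. If they lose more signal than the expressing cells, dividing by them makes a decrease look like an increase.

Subtract background, then measure mean junctional intensity. A line about 1 µm wide traced along each junction works well. Divide the values for all cells, positive cells and negative cells by the corresponding values on that day's control, matching colony edge with edge and interior with interior. Analyze junctions between two expressing cells separately from mixed ones, because both partners contribute signal. About ten fields per coverslip across three independent transfections is a reasonable start, with each transfection counted as one replicate.

Use the spare channel to identify transfected cells if they are not already marked. Otherwise, use it for phalloidin or wheat germ agglutinin (applied before permeabilization) to locate cell borders independently, so that weakly stained junctions are not overlooked. Avoid dividing by that signal, since the construct may alter actin or membranes. A second junctional protein has the same weakness, and DAPI does not track antibody staining efficiency.

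If negative cells consistently match those on the control coverslip, you can use them as a same-field reference, choosing junctions at least one cell away from any transfected cell. The reporter-only ratio should then be close to one. Where the epitope tolerates storage, you can also keep formaldehyde-fixed coverslips in PBS with azide at 4 °C for a week or two and stain them together. In either case, match confluence and keep acquisition settings fixed, with no saturated pixels.

To stretch the antibody, invert each 12 mm coverslip onto a 25 µl drop on Parafilm in a humid chamber.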